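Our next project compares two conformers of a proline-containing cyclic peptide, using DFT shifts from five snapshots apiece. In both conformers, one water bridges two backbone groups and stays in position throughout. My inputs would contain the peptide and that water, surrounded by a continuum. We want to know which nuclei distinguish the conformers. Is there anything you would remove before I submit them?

Leave the inputs as they are. Separation suffers when a shell of mobile waters accompanies a few snapshots of a disordered, proline-rich peptide, although labs' results vary enough to warrant testing such cases both ways. Your only water occupies a fixed site and is part of each conformer. Deleting it would break the bridge and change the structures you are comparing. Calculate all ten snapshots with it present, then rank every nucleus by the difference between conformer means divided by the pooled standard deviation.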